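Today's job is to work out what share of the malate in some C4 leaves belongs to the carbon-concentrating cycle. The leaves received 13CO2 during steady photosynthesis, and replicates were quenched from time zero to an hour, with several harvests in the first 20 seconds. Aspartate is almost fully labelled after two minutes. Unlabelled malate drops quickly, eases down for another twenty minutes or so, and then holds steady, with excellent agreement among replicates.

Malate keeps gaining label long after aspartate has nearly finished. Both come from the same oxaloacetate, and almost all aspartate is photosynthetic, so I would expect the cycle's malate to finish at about the same time. The later drift probably represents other malate. The final level includes it and is therefore an upper limit, however well the replicates agree.

I'll let aspartate mark the progress of the fast pool, after making sure it labels in a single phase. Taking each sample from 0 to 20 s as a point, I'll fit a straight line to percent unlabelled malate against percent unlabelled aspartate. Subtracting the intercept from 100 gives the active percentage, so an intercept of 82 would mean 18%. I'll quote the confidence interval and look for bending in the residuals.

The slow-pool explanation is unconfirmed, and not every lab sees much of a lag. If the active malate itself is sluggish, my line will undercount it. I'll set the early and late estimates side by side to learn how far apart they are here.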